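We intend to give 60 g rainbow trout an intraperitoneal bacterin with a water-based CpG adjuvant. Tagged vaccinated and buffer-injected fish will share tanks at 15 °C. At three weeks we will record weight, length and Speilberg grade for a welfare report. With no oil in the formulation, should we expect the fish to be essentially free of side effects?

Tank effects are the usual concern, but mixing your groups takes care of those.

I would look instead at your reliance on one response to speak for all the others. A reaction goes unseen whenever it fails to produce the particular consequence being scored. In the late chick embryo's tailbud, the standard marker gene for retinoic acid signalling stains weakly although another reveals clear activity, possibly because they respond to different receptors.

Your marker is adhesion. The Speilberg scale includes pigment only at grades 5–6, yet trout become pigmented without adhesions, even on bacterin alone. With CpG, abdomens can also fill with fluid, which makes weight for length look healthy. The evidence on frequency is thin, but expect low grades that may well conceal affected fish.

Add uninjected and bacterin-only groups. Give pigmentation and adhesions their own 0–3 scores, inspecting the fat beneath the injection site. Neither score captures fluid or fibrin, so note distension before cutting and free fluid afterwards. Fix the injection site, anterior kidney, spleen, liver and heart even when they look normal, stain for fibrin with martius scarlet blue, and compare with same-day controls.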